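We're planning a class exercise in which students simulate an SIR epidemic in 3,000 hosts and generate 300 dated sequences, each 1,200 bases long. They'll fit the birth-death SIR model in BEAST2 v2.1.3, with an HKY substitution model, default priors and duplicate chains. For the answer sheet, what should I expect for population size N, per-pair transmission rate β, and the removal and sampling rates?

Think about how N and β leave their mark on the tree: early on, only through βN. Recovering them is like finding a rectangle's sides when you mostly know its area. Large, opposing mistakes can go unnoticed.

You couldn't deduce their direction from that, and it remains unexplained, but this configuration tends to overshoot N about fivefold and undershoot β about tenfold. Your students may get nearly 15,000 hosts alongside good removal and sampling rates. Their chains can agree and their posteriors can move away from the priors, so you might mark correct work as a setup mistake.

Other groups have had mixed results, so run several simulated alignments yourself before writing the sheet. Analyse each by approximate Bayesian computation with a tree-shape kernel too, using about ten trees per proposal and 10,000 steps. In idealized conditions like yours, that can recover β well and N within about 20%, although it does worse on removal and sampling. Plot N against β for both methods, mark the true values, and base your accepted ranges on the errors that you measure.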